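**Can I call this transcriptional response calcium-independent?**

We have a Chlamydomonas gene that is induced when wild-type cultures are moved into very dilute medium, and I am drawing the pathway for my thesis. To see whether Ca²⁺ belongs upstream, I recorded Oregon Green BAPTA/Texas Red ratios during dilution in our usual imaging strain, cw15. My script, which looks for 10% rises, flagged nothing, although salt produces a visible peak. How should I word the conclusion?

**Accepted answer:** Hold off on that conclusion. Your imaging strain is wall-deficient, and such cells can be especially responsive to salt while lacking the hypo-osmotic spikes that walled cells produce. This pattern is tentative, so test it by imaging your walled wild type alongside cw15. Deliver an abrupt step into deionized water supplemented with 50 µM CaCl₂. Lower the cutoff to 3% above baseline, sustained for two frames, because your script would overlook typical spikes of around 6%. If spikes appear, you still need to test whether induction depends on them.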